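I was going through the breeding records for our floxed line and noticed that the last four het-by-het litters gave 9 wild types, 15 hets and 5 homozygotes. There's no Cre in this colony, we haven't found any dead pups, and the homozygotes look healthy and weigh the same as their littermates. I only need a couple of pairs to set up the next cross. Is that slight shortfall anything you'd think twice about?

No, that's ordinary sampling variation. With 29 pups you'd expect about 7 wild types, 15 hets and 7 homozygotes, so you're only two short. You'd see five or fewer homozygotes nearly a quarter of the time by chance, and a chi-squared test against 1:2:1 gives a p value of about 0.57. Healthy animals of normal weight are just what you'd expect from a floxed allele without Cre.

Go ahead and set up your pairs from the five you have, once they're 6 to 8 weeks old. If the sexes work out, pairing two homozygotes gives you all homozygous pups. If not, a homozygote with a het gives you half.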